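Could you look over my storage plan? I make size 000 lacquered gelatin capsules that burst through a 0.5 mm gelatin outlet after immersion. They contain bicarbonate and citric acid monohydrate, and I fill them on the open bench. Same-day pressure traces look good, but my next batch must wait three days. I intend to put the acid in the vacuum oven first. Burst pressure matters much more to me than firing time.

Skip the oven, because it could cost you around 60% of your pressure before storage even begins. Your coating lets in so little water that the hydrate is an important supply. Remove it and gas comes slowly, which seems to let the soaking outlet weaken further before it breaks. Control the moisture in the air instead.

1. Bring a glove box to 15–19% relative humidity.
2. Inside it, mix bicarbonate and undried acid at 1.2:1 by mass, load about 420 mg per capsule, and close the seams with UV-curing glue.
3. Heat-seal the foil pouches in there too.
4. Leave them at room temperature with no desiccant, so the shells do not turn brittle.

You should get roughly your present pressure after a longer wait. The supporting evidence is modest, so run at least five capsules fresh and five on day three.

Should timing become critical, add acid drying, but also use water-permeable polyurethane beside the powder and an enteric coat over body and outlet. That protects the gelatin during 30 minutes of pressurization in simulated gastric fluid before transfer to intestinal fluid.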